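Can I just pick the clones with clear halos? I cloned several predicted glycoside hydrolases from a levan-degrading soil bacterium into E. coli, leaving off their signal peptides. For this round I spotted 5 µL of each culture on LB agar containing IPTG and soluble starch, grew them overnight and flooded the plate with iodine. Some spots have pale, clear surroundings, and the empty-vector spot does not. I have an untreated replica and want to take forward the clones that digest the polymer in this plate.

Most people would pick the clones with clear halos, and that is the right choice for your plate.

That habit causes trouble when you screen for endo-levanases on unstained agar containing high-molecular-weight levan. There you are judging scattered light, and partial digestion can make the agar cloudier. Both turbid and clear zones then count as candidates, to be confirmed by thin-layer chromatography of agar plugs.

Your plate contains starch stained with iodine. The dark colour comes from iodine bound to long starch chains, and it fades as those chains are shortened. A pale zone therefore reports loss of long chains. The donor organism's ability to degrade levan has no bearing on that chemistry, so proceed in the ordinary way.

1. Photograph the plate promptly, because the iodine colour fades on standing.
2. Check that the agar far from any growth is evenly dark and that the empty-vector spot has no comparable halo. If you have a known amylase, include it on your next plate as a positive control.
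3. Mark each clone whose pale zone extends beyond the edge of its growth. A pale patch directly under a thick spot may only mean that the stain did not reach the agar.
4. Pick the matching clones from your untreated replica, since iodine can kill the cells.
5. Streak for single colonies and repeat the starch test to confirm that the halo is reproducible.
6. If you need a ranking, measure initial reducing-sugar release from starch in lysates, subtract the empty-vector background and divide by the amount of protein. Halo size also depends on growth, enzyme release and diffusion.

Because your constructs lack signal peptides, test a lysate before declaring any halo-free clone inactive. The clones with reproducible clear halos can go forward as starch degraders.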